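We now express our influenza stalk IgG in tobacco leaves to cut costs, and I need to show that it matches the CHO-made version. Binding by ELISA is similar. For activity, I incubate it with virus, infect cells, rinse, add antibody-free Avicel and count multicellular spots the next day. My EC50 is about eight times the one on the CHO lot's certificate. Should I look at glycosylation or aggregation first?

Check antibody timing before either. Stalk antibodies can stop spots from growing after entry, so your rinse alone could explain a gap that size. Titrate both products together with antibody at full final concentration in the Avicel as well as the inoculum. Score spots of five cells or more, and fit percent reduction from untreated wells against log concentration. Not every antibody is known to behave this way, so include your rinsed version too, all in triplicate. Investigate the plant material only if the gap survives matched conditions.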